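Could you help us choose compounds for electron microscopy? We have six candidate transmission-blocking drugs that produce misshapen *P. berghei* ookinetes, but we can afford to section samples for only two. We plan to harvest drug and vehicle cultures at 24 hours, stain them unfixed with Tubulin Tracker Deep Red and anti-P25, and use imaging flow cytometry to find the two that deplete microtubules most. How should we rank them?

What stands out is that your ookinetes will be 24 hours old and intact. Unlike 4-hour zygotes, such cells admit very little of this dye. Even your vehicle controls may be dark, so a brightness ranking could reflect dye entry and waste your microscopy budget. Evidence for this barrier is qualitative and other labs report mixed outcomes, so pilot these steps on vehicle cultures first.

1. Make enriched PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.
2. Break up harvested clumps through a 26-gauge needle. Set aside a portion that will skip step 3.
3. Partially permeabilize the rest for 2 minutes with 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS, then wash in that buffer. This step matters most.
4. Incubate both portions with Tubulin Tracker at 1:2000 and Cy3-conjugated anti-P25 in enriched PBS for 45 minutes at room temperature.
5. Transfer to Dulbecco's PBS without calcium or magnesium, pass through 40 µm mesh, and acquire.
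6. Select P25-positive cells, then classify them by circularity and aspect ratio, ignoring tubulin signal. Round cells may be unfertilized females or arrested zygotes.
7. Look for peripheral staining gained through permeabilization. If few cells label, adjust concentration and exposure to the mildest combination that gives signal and preserves shape.

Once the pilot works, process all six drug cultures alongside vehicle. Expect only some cells to label, and record that fraction for each culture. Do not score dark cells as depleted, because the dye may never have entered them.

Shortlist the two compounds whose labeled cells most often show an abnormal peripheral pattern relative to labeled controls. Treat that choice as provisional until electron microscopy confirms a defect. If a culture yields too few labeled cells to judge, examine it by fixed-cell immunofluorescence before deciding.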